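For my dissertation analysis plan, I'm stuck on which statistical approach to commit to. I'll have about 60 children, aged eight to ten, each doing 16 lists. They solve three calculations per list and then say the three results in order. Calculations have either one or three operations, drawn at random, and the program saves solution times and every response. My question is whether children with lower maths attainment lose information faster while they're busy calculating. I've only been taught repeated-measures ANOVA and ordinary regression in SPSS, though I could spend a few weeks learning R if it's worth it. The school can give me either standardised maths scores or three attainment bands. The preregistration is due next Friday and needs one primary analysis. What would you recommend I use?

Use a mixed-effects logistic regression, with glmer in R's lme4 package. It's worth learning because your randomly drawn calculations give unbalanced, continuous delays, which ANOVA handles poorly.

- Score each result as recalled or not, against the child's own answer.
- Define delay as time spent on subsequent calculations, using positions one and two only, since nothing follows the third.
- Code each result's own calculation length (one or three operations). Children tend to recall multi-step results worse even at the same delay, so estimate that cost separately.
- Take the standardised scores, since bands discard information, and centre and scale continuous predictors.
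- Preregister recalled ~ delay * maths + own_length + position + age + (1 + delay | child). A positive delay by maths interaction means lower attainers lose information faster.

State that you'll drop the random correlation, then the slope, if fitting fails. Sixty children may miss a small interaction, so commit to reporting its confidence interval.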